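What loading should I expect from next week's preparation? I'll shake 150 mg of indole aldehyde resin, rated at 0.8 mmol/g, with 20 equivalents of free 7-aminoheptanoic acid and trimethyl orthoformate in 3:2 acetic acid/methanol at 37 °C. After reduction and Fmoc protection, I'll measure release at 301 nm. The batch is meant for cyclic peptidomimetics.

The obvious fear is that acid will protonate the amine, but with your twentyfold excess this solvent works.

Less obvious is that your means of removing water is a reagent in its own right. Anything of that sort may open competing routes for the starting materials, so a drier mixture needn't mean more product. Orthoformate might divert your amine, or convert resin aldehyde to acetal. Which, if either, happens is unknown, but expect a figure well below the rating, and don't take it as a sign of faulty resin.

I can't give you an absolute value. On limited evidence, you'll get about one third of what a large excess of 3 Å sieves would give, so I would switch. Leave out the orthoformate and shake for 18 hours with 5 g of sieve pellets in 7.5 mL of acetic acid and 5 mL of dry methanol. Take the suspension off the pellets, then reduce with 30 equivalents of NaBH3CN in a vented tube in the hood. Wash away the dust with methanol and dry to constant weight before protecting and measuring.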